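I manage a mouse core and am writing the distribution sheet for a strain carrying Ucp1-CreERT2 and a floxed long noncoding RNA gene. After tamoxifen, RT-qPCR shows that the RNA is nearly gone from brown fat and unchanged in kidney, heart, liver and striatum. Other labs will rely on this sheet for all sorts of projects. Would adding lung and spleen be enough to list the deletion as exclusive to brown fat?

Panels like yours come from someone picking familiar organs and grinding each into one average. Small structures are either left in the carcass or swamped by their neighbors, and adding lung and spleen fixes neither problem. Ucp1-CreERT2 can recombine in a few choroid plexus cells even when striatum, hypothalamus and peripheral organs test normal.

Before extending the panel, breed this driver to Rosa26-tdTomato and use your usual age, tamoxifen regimen and room temperature. Keep Cre-negative and uninduced controls. Scan organs widely for fluorescence and section them, preserving the plexus within the ventricles. Then collect each labeled site separately from your floxed strain and run PCR for the deleted allele, since reporters can recombine more easily than other loci.

For now, the sheet should say: "Highly selective for brown fat, with no RNA reduction detected in kidney, heart, liver or striatum. Sparse choroid plexus reporter recombination has been described for this driver and is untested in this strain." Add that the evidence is limited and qualitative, and that users should check whether the plexus expresses this RNA.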